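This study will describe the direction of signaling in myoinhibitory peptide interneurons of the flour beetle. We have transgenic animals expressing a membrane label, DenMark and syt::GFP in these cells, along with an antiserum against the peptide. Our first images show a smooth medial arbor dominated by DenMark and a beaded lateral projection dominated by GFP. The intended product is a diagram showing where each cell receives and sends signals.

The decisive analysis will be a second test for output in the medial arbor. Because syt::GFP may chiefly report peptide-containing dense-core vesicles, it could label the lateral beads strongly while missing medial synapses that use small clear vesicles. Lateral brightness will therefore not count as a positive control for those synapses.

We will generate nsyb::GFP animals and compare both reporters with peptide staining in singly labeled cells, so that overlapping neighbors cannot mimic a mixed branch. A DenMark-positive region with nsyb::GFP puncta and no peptide will be scored as likely input plus synaptic output, even without syt::GFP. We will provisionally assign input alone only if both vesicle reporters are negative. Until both are tested, output will remain unresolved. Peptide release will be scored separately, and faint continuous label in primary neurites will be treated as probable transport.

Disputed regions will undergo serial-section immunogold electron microscopy. An output must show clustered clear vesicles or a dense bar facing a postsynaptic thickening. This check matters because the reporter preferences are inferred from staining in one Drosophila cell class and may differ in beetles.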